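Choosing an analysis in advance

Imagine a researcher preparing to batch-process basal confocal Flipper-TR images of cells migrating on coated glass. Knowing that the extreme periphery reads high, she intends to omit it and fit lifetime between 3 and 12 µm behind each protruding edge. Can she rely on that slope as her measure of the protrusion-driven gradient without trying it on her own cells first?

No. The interval is a reasoned starting point that has not itself been tested. Its logic is a difference in length: the elevated rim covers only 1–2 µm, whereas the decline behind a polarized cell's front can cover more than 10 µm. She is right to avoid edge-minus-interior values, since the rim persists without protrusion, but she must still see where each feature lies in her cells.

She should take a pilot set of images, separate protruding from retracting edges at a threshold of 0.2 µm/min, and draw an inward profile for each. Every distance bin is averaged as Σ(nτ)/Σn, for pixel photon counts n and mean arrival times τ.

An absent rim means that nothing needs omitting. A continued decline from both edge types calls for trying actin-arrested cells as the reference. A shared rim, followed by a long decline only behind protrusions, supports her plan. In that event, she should move the fitting limits to enclose the straight stretch past the rim, and then process the batch.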